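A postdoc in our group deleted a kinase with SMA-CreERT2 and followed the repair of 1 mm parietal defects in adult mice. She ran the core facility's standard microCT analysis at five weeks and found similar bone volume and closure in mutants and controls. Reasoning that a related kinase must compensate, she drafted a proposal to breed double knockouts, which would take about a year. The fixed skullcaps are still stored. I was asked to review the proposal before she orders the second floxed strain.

The order should wait, because these scans do not establish that the single knockout heals normally. Expect about 60% of new bone in this model to arise next to the dura, where SMA-CreERT2 recombines in few cells. Overall loss equals the sum of each site's share times its fractional loss. A 50% deficit in the other two sites thus removes about 20% of new bone, and only about 7% of measured volume if two thirds of that volume is old. Restricting the scan to the hole would omit growth on the surrounding surfaces.

I recommend the following work.

1. Injure reporter mice and map recombination under the tamoxifen schedule used for deletion. A shorter course may label different cells.
2. Before viewing mutant slides, record new bone area at the labeled sites as the primary outcome. These will probably be the outer surface and leading edge, leaving dural bone as the internal comparison.
3. Decalcify the five-week skullcaps without scraping either face. Cut sagittally through the middle of each defect and stain with hematoxylin and eosin.
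4. Fix the flank length at 0.5 mm, lengthening it for all samples if trial sections show growth farther out.
5. Identify new bone by cement line, staining and collagen alignment, since density separates it poorly from old bone. Trace it above the old outer cortex, past the cut edge and below the old inner cortex. Average each area per animal.
6. Compare genotypes site by site, keeping total new bone and microCT secondary. If a drug is added later, include vehicle groups and test the genotype-by-treatment interaction.
7. Check that any deficit follows the reporter map. Normal bone in untargeted dura cannot reveal whether those cells need the kinase. Col1a1(2.3)-CreERT2 offers a positive control that reaches osteoblasts at all three sites.

The expected shares rest on limited evidence, so she should verify them in her controls, especially if drilling damaged the dura. Reduced bone at labeled sites would give her a single-knockout phenotype already. If those sites are normal, with narrow confidence intervals and confirmed deletion, compensation becomes worth testing.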